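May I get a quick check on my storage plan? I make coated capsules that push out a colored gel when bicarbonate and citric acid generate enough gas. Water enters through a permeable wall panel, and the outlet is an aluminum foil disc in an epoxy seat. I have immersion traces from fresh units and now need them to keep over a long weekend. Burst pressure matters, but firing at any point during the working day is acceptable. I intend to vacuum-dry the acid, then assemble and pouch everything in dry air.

A burst reading marks the moment when rising gas pressure reaches the outlet's current strength. Drying citric acid can lower that reading when the outlet is exposed gelatin, which seems to weaken while the slower reaction catches up. Your outlet is foil and does not soften as it soaks, so extra waiting should leave its threshold unchanged. Go ahead with drying the acid and packing in dry air. Firing may take longer, so run your normal check on fresh and stored units to confirm that they reach bursting pressure within the day.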